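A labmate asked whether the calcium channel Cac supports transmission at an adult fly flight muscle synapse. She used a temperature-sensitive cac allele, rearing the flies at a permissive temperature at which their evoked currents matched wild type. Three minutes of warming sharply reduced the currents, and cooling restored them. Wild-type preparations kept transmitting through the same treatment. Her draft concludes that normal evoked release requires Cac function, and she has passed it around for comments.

Compare each preparation's warm-to-baseline current ratio between mutant and wild type, using animals as replicates, and show the recovery. That supports her conclusion as drafted.

Had she depleted an active-zone component by days of RNAi, partner transcripts and proteins might have fallen too, and she would need to measure them. Here the defect appears within three minutes from a normal baseline and reverses on cooling. Altered gene expression cannot plausibly remove and replace synaptic proteins that quickly. She can proceed without profiling other release genes.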